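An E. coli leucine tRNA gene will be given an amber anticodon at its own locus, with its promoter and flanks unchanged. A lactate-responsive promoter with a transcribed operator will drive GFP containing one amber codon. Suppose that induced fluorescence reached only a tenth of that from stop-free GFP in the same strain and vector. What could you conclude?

Model answer: Poor induction is the obvious suspect, but the stop-free control shares the promoter and host, so that cancels out.

A transcribed control element alongside weak suppression also suggests an RNA disabled by foreign sequence that the cell fails to remove. An operator on a suppressor's 5′ end can do this despite RNase P, for unknown reasons, and a hammerhead ribozyme cutting just before the tRNA restores function.

That requires operator and tRNA to share a transcript. Here the operator is on the GFP message, and the tRNA comes from its natural transcription unit, whose leader RNase P routinely removes. The ordinary reading therefore holds: this suppressor yields about a tenth of normal output at this site. There is no foreign leader to cut off, and no ribozyme control is needed.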